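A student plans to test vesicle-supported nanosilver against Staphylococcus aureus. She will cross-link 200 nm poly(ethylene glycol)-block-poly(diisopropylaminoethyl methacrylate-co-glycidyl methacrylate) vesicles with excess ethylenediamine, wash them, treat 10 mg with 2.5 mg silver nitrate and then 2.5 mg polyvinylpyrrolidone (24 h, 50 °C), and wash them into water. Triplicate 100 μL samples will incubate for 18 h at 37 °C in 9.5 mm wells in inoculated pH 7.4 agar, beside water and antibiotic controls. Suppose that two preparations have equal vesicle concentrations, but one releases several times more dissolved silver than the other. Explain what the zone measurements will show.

The obvious reading is that the preparation releasing more dissolved silver will produce the wider clear zone. Silver ions diffuse out of the well, and S. aureus fails to grow wherever their concentration is high enough as the lawn develops. A stronger source pushes that boundary farther out. The diameter will not increase several-fold, because concentration falls steeply with distance and chloride and proteins in the agar capture some silver. A rough expectation is a difference of one to a few millimetres, with no clearing around water and a clear zone around the antibiotic.

This interpretation could be undone if the carrier were responsible for the inhibition, since positively charged amine polymers can damage bacterial membranes. For that to explain the difference, the carrier would have to travel through the agar and be more active in one preparation. However, cross-linked 200 nm vesicles barely move through the gel and cannot readily shed their chains, and washing removes free ethylenediamine. Their diisopropylamino groups are mostly uncharged at pH 7.4, and the poly(ethylene glycol) coat screens the remaining charged amines. Both preparations also contain the same vesicle concentration, so any contact effect at the well edge would be shared.

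The straightforward reading therefore holds. Provided that enough silver is released to inhibit growth beyond the 9.5 mm well, the higher-releasing preparation will give a modestly larger zone, and the difference can be attributed to dissolved silver.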